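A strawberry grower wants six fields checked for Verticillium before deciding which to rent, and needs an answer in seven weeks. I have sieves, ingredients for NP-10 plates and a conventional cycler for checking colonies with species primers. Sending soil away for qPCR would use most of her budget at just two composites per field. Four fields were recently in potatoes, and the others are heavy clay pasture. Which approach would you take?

I'd plate all six fields on NP-10 and check colonies by PCR. That counts living microsclerotia, fits your deadline and buys more replication than qPCR.

- In week one, collect three or four composites per field, each of 20 cores to 25 cm. Break up the clay while moist.
- Air-dry for two weeks to kill conidia and hyphae, then mix and sieve to 2 mm.
- Shake 25 g in water for an hour and wash through roughly 160 and 20 µm sieves. Resuspend the fine sieve's catch in 100 ml and spread 1 ml on each of ten plates, giving 2.5 g per composite. Include a known infested soil.
- Incubate in darkness at 22 to 24°C for two to three weeks, rinse off the soil and count colonies with microsclerotia.
- Check several colonies per field by PCR, since V. tricorpus and relatives look similar. That leaves a week spare. The V. dahliae primers Df/Dr can also amplify Gibellulopsis nigrescens and possibly V. isaacii, both found on potato, so if you use them, sequence ITS from a few positives before rejecting a field.

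If the clay clogs your sieves, disperse it with sodium hexametaphosphate. Without a fine sieve, dry-plate all the samples instead. Save qPCR for her two preferred fields if the plates fail.

Even 1 or 2 microsclerotia per gram can harm susceptible cultivars, and I'd avoid fields approaching 10. The pasture will probably be cleaner, but have her check drainage, since heavy clay favours Phytophthora.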